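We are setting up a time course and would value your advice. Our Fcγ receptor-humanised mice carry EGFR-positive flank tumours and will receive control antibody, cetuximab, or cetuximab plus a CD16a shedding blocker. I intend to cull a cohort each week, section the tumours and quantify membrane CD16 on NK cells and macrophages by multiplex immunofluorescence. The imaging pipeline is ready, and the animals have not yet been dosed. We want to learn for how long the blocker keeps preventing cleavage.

Add blood sampling and base your answer on circulating NK cells. However sharp the images, membrane CD16a in a tumour reflects production and uptake along with cleavage. It can be lower under effective combination treatment, so fading signal could look like the blocker wearing off while it still works.

Take a small anticoagulated sample before dosing and weekly thereafter, within your approved bleeding limits and at a fixed interval after injection. Lyse red cells and stain cold without delay, using a CD16 clone shown not to compete with the blocker. By flow cytometry, select live, non-myeloid CD45⁺CD3⁻NK1.1⁺ singlets regardless of CD16. Record the percentage above the fluorescence-minus-one threshold for every animal.

At each date, ask whether cetuximab has lowered that percentage against control, and then whether adding the blocker prevents the drop. A date without a cetuximab-induced loss is uninformative about rescue.

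The blood–tumour contrast is documented only at about three weeks in one model, so pilot the other dates. Keep the sections for describing where cells and receptor lie.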